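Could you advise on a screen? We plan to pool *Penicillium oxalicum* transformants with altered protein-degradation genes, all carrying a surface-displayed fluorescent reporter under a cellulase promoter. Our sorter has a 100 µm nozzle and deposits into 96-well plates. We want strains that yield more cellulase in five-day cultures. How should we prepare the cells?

You're altering a process whose importance may grow with workload, and a brief test can finish before such a process counts. In mouse colon, blockers of a nerve peptide seem inactive during short inflations but reduce firing during long, strong ones, probably because only those release much peptide.

Young germlings would suit your nozzle, but I suspect they're your short inflation, and improved clones would pass as ordinary. That can happen in *Trichoderma reesei*, probably because secretion is still light. There, inducing mycelium on 2% cellulose for 72 hours and sorting protoplasts recovers hypersecretors, and enough fluorescence survives wall digestion.

Try that, timing your harvest to your own strain's steep rise in secretion. Check that protoplasts fluoresce and that the library's brightest exceed the parent's. Collect those in medium with 1 M sorbitol, then confirm yields in flasks.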